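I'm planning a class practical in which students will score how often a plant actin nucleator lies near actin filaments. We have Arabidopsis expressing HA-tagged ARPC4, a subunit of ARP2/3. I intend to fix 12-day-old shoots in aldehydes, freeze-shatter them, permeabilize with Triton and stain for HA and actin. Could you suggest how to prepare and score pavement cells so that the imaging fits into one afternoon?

Change the fixation first, or your students may have little to score. Bench experience with this tagged subunit says to expect ARP2/3 to wash out in detergent solutions unless you pre-fix with the crosslinker MBS, even though the complex withstands 1% Triton in microsomes.

Start two days before class, using PEM buffer (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton. Add MBS from a dry DMSO stock at the last moment, and keep Tris, glycine and thiols out of the fixatives.

Give the shoots 20 minutes in 400 µM MBS at room temperature, then an hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Wash, freeze-shatter and permeabilize for an hour in PBS with 0.1% Triton. After washes containing 50 mM glycine, allow one night each for primary and secondary antibodies. Prepare untagged shoots alongside to show background.

In class, have students choose vacuolated pavement cells by their actin staining, since uncracked cells stay blank. They should then score the HA puncta in those cells as touching or apart from filaments.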